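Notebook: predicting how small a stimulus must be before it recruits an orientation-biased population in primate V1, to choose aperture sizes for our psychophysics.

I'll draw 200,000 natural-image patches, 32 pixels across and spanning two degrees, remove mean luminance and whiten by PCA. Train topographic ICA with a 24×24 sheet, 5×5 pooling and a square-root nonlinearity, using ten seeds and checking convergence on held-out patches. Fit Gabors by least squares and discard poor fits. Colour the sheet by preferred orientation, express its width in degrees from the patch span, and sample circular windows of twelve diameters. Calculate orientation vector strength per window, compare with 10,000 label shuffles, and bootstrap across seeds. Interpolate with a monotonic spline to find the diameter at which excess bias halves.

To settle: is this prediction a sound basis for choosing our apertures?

Your prediction depends on both the quality of the learned map and the meaning of distance across it. The first looks manageable. There are ample patches, and held-out checks across ten seeds should expose unstable training. Discarding poor Gabor fits could thin some regions, and small windows inflate vector strength, but shuffling labels among the retained units largely accounts for those counting effects.

The conversion to degrees is much harder to defend. The two degrees describe the input image, whereas the sheet coordinates specify which units have their energies pooled. Neighbouring units tend to share position as well as orientation, but nothing forces the sheet to map the patch once, linearly, from edge to edge. Orientation domain size is largely set by your pooling choice. Five units out of 24 become roughly 0.4 degrees under your conversion, while the same pooling on a 30-unit sheet would give roughly 0.33 degrees from identical images. Every seed shares this arbitrary scale, so a tight bootstrap interval would offer no protection.

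A window on the sheet also differs from the population that a stimulus recruits. An aperture drives units whose receptive fields overlap it, wherever they sit. In primate V1, even a tiny spot activates cortex over roughly a millimetre or more, comparable to a full cycle of orientation preferences. The additional territory recruited as the spot grows depends on cortical magnification, which changes steeply with eccentricity and is absent from your model. Shrinking a window can therefore isolate an orientation domain that no real stimulus could isolate through size alone.

I am confident that this prediction is an unsafe basis for your apertures, because the halving diameter risks reporting your pooling width in visual units. I would make one change: derive the range from cortical magnification, receptive field size and scatter, and orientation column spacing at your test eccentricity, choosing apertures that generously bracket that rough estimate.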